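A mouse researcher might assume that a day alone makes an animal more attentive to others. Yet C57BL/6J mice housed singly before watching others receive tones and shocks show weaker fear learning in their own later training. The chamber and procedure are the same, and nobody knows why the housing matters.

A plant biologist might likewise expect a few days in assay wells to settle Arabidopsis seedlings. Instead, their daily rhythms, recorded afterwards in darkness, become weaker and later with each extra day. The cause is unknown, though confinement or age may contribute.

In both, the measurement depends on where the subject was beforehand. Keep that in mind for requests like this one.

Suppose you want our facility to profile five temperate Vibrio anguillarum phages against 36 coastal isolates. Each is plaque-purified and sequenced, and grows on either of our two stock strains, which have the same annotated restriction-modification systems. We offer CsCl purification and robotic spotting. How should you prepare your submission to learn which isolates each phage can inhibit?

Our spotting is standardised, but your phages' past is still open, and it can follow them onto the plate. The producing bacterium corresponds to the cage or the well. Choose just one, and you may record a phage as a specialist when only that stock is narrow. The resemblance is one of pattern, however. Company suits the mice and a short wait suits the seedlings, whereas we cannot name the better bacterial strain in advance.

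The propagation host can change spot-test range severalfold, even from about 10% to 70% of a panel, possibly through DNA methylation. Identical sequences, CsCl purification and matching defence genes do not make stocks interchangeable. Please grow every phage on both strains and submit ten tubes, each labelled with phage and host. We will spot them together at equal titre, in triplicate, scoring zones as clear, turbid or absent. Where a pair disagrees, request dilution plating, because concentrated spots can clear without phage replication.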